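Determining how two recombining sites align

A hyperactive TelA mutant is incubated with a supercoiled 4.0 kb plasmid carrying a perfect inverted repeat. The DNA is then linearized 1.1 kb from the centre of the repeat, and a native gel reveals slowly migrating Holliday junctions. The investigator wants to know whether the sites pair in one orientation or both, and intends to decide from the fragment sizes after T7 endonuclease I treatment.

First establish which fragments carry orientation information, because the strongest probably will not. Conventional cleavage of two opposing strands leaves arms joined in pairs. These junctions instead yield mostly single arms, as though all four strands were cut, even with 3 units for 10 minutes at 30 °C. A free arm retains no record of its partner.

1. Mark the arm lengths, a = 1.1 kb and b = 2.9 kb, as the likely main bands. They are equimolar, so the shorter stains more faintly. Neither reveals orientation.
2. Mark the secondary products: a + b = 4.0 kb, 2a = 2.2 kb and 2b = 5.8 kb. The last two show that like arms were joined.
3. Purify each slow species and digest it separately, since leftover substrate conceals the 4.0 kb product. The slowest species probably contain several junctions and may give more two-arm material, although single arms still predominate.
4. Run purified junction without nuclease, because ordinary telomere resolution also releases a and b. Digest unreacted linear plasmid to exclude cutting of the site itself.
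5. Try less nuclease and a time course to look for two-arm products. Interpret pairing only from those. If only single arms appear, report orientation as undetermined. Missing 2a and 2b bands in such a lane do not exclude either alignment.

Redesigning the centre of the site is not a dependable remedy. One asymmetric position between the scissile phosphates changes little, and a site with three can give either readable two-arm products or mostly single arms. Test symmetric and asymmetric centres with your own mutant under identical conditions.

The evidence is qualitative and comes from one resolvase system in one laboratory. Symmetry is an unproven cause and overdigestion remains possible, so gentler digestion is worth trying but may not recover the answer.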